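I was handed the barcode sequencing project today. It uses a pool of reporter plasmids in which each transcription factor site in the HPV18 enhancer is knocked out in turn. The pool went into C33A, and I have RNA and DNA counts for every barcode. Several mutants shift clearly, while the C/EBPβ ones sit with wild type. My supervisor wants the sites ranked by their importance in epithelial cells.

Every count comes from C33A, a line with hardly any BRM or BRG1. Those SWI/SNF ATPases help C/EBPβ, which may be why activating-site mutants can look normal there while falling about fourfold in HeLa or keratinocytes. Deeper sequencing would only sharpen a ranking that may be peculiar to this host.

The other shifting mutants show that the assay works, but they do not vouch for C/EBPβ activation. Nor would a boost from transfected LAP, which could bypass the site.

So I will check coactivators and LAP/LIP levels, then put the same pool into HeLa and, ideally, primary keratinocytes, with C33A repeated alongside. I will spike in a known activating C/EBPβ site mutant and require it to drop before trusting a host. For each cell type, I will divide each mutant's RNA/DNA ratio by wild type's and rank separately. Any flat C/EBPβ mutant also gets an in vitro binding test.

Not every lab sees this host difference, so I need that direct check. Meanwhile, I am marking those sites as unresolved.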